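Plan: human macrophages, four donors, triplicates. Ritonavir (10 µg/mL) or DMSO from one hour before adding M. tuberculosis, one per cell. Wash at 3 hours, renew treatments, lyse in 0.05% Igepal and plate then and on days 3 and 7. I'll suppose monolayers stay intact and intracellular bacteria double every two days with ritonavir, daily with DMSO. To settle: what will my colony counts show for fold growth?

Let's start with what we divide by. Fold growth is the count on a given day over the three-hour count from the same donor and treatment. Since ritonavir is present before the bacteria arrive, it could change phagocytosis and give the two arms different starting loads. Suppose it halved uptake. Every later ritonavir count would then be halved too, and the factor would cancel against that arm's own baseline. It would survive only if the starting load changed the growth rate, and we have fixed those rates by assumption.

Next we ask whether recovery cancels as well. Losing a constant fraction during lysis and plating does no harm, but losing more at later times would. The main route would be heavily infected macrophages dying and detaching, which our intact monolayers exclude. Clumping could shave something off the highest counts, because a clump gives one colony. To erase the day 7 difference, though, it would have to be about eleven times worse in the DMSO wells, which is implausible with well-dispersed detergent lysates.

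So we can simply count doublings, treating the three-hour plating as time zero. With DMSO, we have three doublings by day 3 and seven by day 7, giving about 8-fold and 128-fold growth. With ritonavir, we have 1.5 and 3.5 doublings, giving about 2.8-fold and 11-fold growth. Fold growth is therefore about 2.8 times lower with ritonavir on day 3 and 11 times lower on day 7. Counts rise in both arms, so we should see slowed growth, and we should plate enough dilutions to cover a rise of a little over two logs.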